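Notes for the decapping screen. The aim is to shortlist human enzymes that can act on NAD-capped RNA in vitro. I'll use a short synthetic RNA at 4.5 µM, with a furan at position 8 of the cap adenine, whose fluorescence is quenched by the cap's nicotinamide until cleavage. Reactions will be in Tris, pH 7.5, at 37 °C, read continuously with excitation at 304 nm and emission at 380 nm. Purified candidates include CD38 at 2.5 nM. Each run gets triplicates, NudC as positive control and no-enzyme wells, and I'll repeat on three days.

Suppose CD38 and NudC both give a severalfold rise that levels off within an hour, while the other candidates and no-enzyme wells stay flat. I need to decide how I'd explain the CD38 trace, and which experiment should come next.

The probe reports separation of nicotinamide from the fluorescent adenine, whichever bond is broken. NudC cuts the pyrophosphate, releasing NMN and leaving 5′-monophosphate RNA. CD38 is mainly an NAD glycohydrolase and cuts the bond between nicotinamide and ribose. Both reactions relieve quenching, so similar traces need not mean the same product. My explanation is that CD38 releases nicotinamide and leaves an ADP-ribose cap on the RNA.

Could the furan be creating an activity that ordinary NAD-RNA would not support? A substituent at position 8 can shift the adenine's conformation and alter binding or rate. To produce a false hit, however, it would have to turn a nonsubstrate into a good substrate. Unmodified NAD is already CD38's natural substrate, the reaction occurs at the nicotinamide end, and the enzyme accepts varied adenosine ends, including those of NADP, etheno-NAD and NGD. The unfamiliar feature for CD38 is the attached RNA chain, and a small furan offers no obvious way to help it accommodate that. I would not transfer the exact rate to the natural cap, but the label is no reason to doubt the hit.

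The amounts also fit catalysis. Substrate is in 1,800-fold excess, so simple binding could not give a severalfold rise. If the plateau represents complete conversion, each enzyme turns over roughly once every two seconds or faster. Flat no-enzyme wells exclude spontaneous breakdown.

CD38 therefore goes on the shortlist, and the next experiment is product identification. I'll treat ordinary NAD-capped RNA with CD38, NudC or buffer and analyse it by LC-MS. CD38 should give full-length ADP-ribose-capped RNA, about 104 Da lighter, plus free nicotinamide. NudC should give 5′-monophosphate RNA, about 316 Da lighter, plus NMN. That will establish which bond CD38 cuts and what end it leaves on the RNA.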